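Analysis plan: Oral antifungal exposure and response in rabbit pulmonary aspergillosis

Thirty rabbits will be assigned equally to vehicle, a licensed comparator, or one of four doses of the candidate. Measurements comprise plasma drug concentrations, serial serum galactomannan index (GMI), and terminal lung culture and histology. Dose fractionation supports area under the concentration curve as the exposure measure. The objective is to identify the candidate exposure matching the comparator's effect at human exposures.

**1. Eligibility.** No rabbit will be randomized or inoculated until its baseline GMI results have been reviewed. Uninfected rabbits can have persistently high values that imitate failure and tend to raise the target. Deferring the assay would reveal them after replacement is impossible, and subtraction is unreliable near saturation.

Serum will first be assayed during acclimatization, before catheter placement. The cutoff, provisionally 0.5, will be checked against uninfected animals and fixed before enrollment. Positives will be resampled and replaced if confirmed. Testing will be repeated within a day before inoculation. Any positives will prompt testing of feed, bedding, fluids, and antibiotics.

**2. Numbers.** Expected screening is 30/(1 − p) for a failure fraction p, or 45 rabbits if a third fail. Evidence for that fraction and for screening itself is limited, so the first batch will guide further orders.

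**3. Follow-up.** Sera taken before the first dose, every one to two days, and at euthanasia will be assayed together under code.

**4. Exclusions.** Any baseline-positive rabbit dosed in error will lose its GMI data but retain its pharmacokinetic, survival, and lung data. Decisions will be blind to treatment and tabulated by group. Animals first positive after inoculation will remain included.

**5. Modeling.** A linked pharmacokinetic-pharmacodynamic model will provide individual exposure X, final GMI, and area under the GMI curve. Each response will be fitted to

E = E0 − Emax × X^H/(X50^H + X^H),

where E0 is the untreated response, Emax the greatest reduction, X50 the exposure giving half that reduction, and H the slope. The target is the X at which E equals the comparator response.

**6. Checks.** Vehicle profiles should begin low and climb. Flat, high profiles will be compared with baselines and lung findings before being called failures. A sensitivity fit will restore the excluded animals.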